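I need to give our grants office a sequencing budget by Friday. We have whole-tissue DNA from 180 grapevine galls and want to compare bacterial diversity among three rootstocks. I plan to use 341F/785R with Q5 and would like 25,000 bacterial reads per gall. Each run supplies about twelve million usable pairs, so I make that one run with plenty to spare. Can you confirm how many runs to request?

Provisionally request two runs plus a pilot, and change your reverse primer. Standard primers copy grapevine organelles so readily that chloroplast alone could take four fifths or more of your reads.

1. Align the primers with grapevine chloroplast and mitochondrial small-subunit genes. Place the reverse primer's 3′ end on a base that bacteria share but chloroplast lacks, which hinders extension on chloroplast without a blocker.

2. Buy that primer with a phosphorothioate bond between its last two bases. Your budget depends on this, because Q5 can proofread away an unprotected mismatch and bring chloroplast back. Non-proofreading Taq is the alternative. Suppression can survive proofreading without protection, but that exception is unexplained and unsafe to budget on.

3. Check database coverage, permitting no mismatches in the final five bases. Expect to lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If these matter to your comparison, choose another approach.

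4. Use one PCR with adapter-bearing primers, then gel-purify. A starting program for NEBNext is 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute. Adjust it for your enzyme.

5. Sequence a few extracts spanning the rootstocks with both old and new primers, since outcomes are inconsistent across labs. Tally bacterial, chloroplast and mitochondrial reads, verifying organelles against grapevine references. If chloroplast persists, revisit the mismatch, protection and enzyme.

6. Calculate samples per run as N = R × f / (D × s), where R is usable pairs, f is the lowest pilot bacterial fraction, D is target depth and s is the pooling margin. Only after confirmed suppression should you expect roughly 30–90% bacteria, a range resting on little evidence. With f = 0.3, N = 12,000,000 × 0.3 / (25,000 × 1.5) = 96, so 180 galls need two runs.

Sparsely colonised galls may yield less. Most remaining reads will be mitochondrial, so consider a mitochondrial blocker if depth falls short.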